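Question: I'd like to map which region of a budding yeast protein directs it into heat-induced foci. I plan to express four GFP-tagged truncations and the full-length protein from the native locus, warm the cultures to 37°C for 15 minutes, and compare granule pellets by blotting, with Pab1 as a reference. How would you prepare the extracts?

Best answer: You are inferring binding inside cells from what remains after purification, and purification sheds lightly held passengers. Isolating the stalled kinase aPKC on beads, for example, probably removes its bound ADP and so hides how its release is regulated.

Your constructs could be shed likewise. Mild-heat associations can fail to survive native fractionation, probably through instability, although Pab1 pellets. A truncation that enters foci but grips poorly would look as though it lacked the targeting region.

Prepare native and crosslinked extracts side by side. For the latter, add 1% formaldehyde after stress and before lysis, hold for one hour on ice, and quench with 0.1 M glycine. Support for these conditions is limited, so pilot the full-length protein, requiring enrichment over fixed unstressed cells with Pyk1 still soluble. Call a truncation recruitment-defective only if it loses both its foci and its crosslinked enrichment.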